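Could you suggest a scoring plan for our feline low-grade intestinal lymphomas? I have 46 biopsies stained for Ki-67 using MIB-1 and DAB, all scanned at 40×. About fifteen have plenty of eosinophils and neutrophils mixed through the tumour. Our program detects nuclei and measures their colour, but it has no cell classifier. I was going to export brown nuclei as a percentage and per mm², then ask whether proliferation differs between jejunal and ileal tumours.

Make strongly stained nuclei per mm² your main readout. Granulocytes often turn faintly brown nonspecifically, and in an indolent lymphoma they may score positive more often than tumour cells. Both your proposed measures would then be inflated.

Outline the tumour without ulcers, epithelium, large vessels or reactive follicles, and measure mean DAB in nuclear centres. On a 0–255 scale where 0 is darkest, try boundaries of 70, 120 and 170 between strong, moderate, weak and negative.

Spend most of your effort on those fifteen biopsies. Move the strong boundary until it rejects recognisable granulocytes but keeps convincingly labelled lymphoma nuclei, and check it across staining runs. Should the granulocytes be unstained, expect dilution and less benefit.

Divide the strong count by tumour area. Save the other classes and the percentage too, since you will miss paler cycling cells. Compare overlays with hand counts, mark scores as unreliable where inflammatory cells exceed 10% of tumour cells, and rerun your comparison without those cats. Only double labelling can establish which cells own the dark nuclei.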